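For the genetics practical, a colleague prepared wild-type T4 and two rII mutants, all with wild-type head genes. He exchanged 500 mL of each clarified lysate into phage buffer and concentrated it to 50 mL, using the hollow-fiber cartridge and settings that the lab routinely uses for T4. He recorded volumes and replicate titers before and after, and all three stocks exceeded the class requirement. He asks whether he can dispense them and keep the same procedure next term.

He can go ahead with both. A shared filtration process becomes doubtful when strains have altered capsids, particularly when T4 lacks both the vertex protein gp24 and the decoration protein Hoc. Such particles can lose infectivity even though the membrane retains them, so they default to size exclusion until a pilot supports pumping.

His strains all have wild-type heads. The rII mutations affect plaque appearance and growth in lambda lysogens, while leaving gp24 and Hoc in place. There is therefore no structural reason to expect them to tolerate the cartridge differently from their parent. A column would dilute the stocks, and separate pilots would add work with little benefit.

He should enter the usual recovery in the batch record, dividing final titer times final volume by starting titer times starting volume. With his volumes, this is the ratio of final to starting titer divided by ten. He can then dispense and refrigerate the stocks, check their titers shortly before the practical and dilute them to the concentration the students need.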